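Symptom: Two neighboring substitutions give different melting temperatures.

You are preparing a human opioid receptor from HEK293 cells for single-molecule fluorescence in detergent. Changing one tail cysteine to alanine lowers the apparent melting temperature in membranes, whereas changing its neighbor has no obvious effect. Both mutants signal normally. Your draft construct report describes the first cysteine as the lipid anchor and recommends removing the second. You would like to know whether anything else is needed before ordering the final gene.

Interpretation: Neither conclusion follows yet. The apparently dispensable neighbor could carry the palmitate, whose loss may become damaging only after purification. The low-melting mutant could be almost as durable as wild type in micelles. Such reversals are possible, although their frequency has not been established.

Action: Hold the order and purify both mutants and wild type into the imaging detergent, keeping ligand and cholesteryl hemisuccinate the same. Find a temperature at which wild type decays measurably, beginning around 41 °C. Put timed samples on ice and assay G protein activation. Calculate (heated signal − background)/(unheated signal − background), and prefer the mutant that retains more, even if it was worse in membranes.

Assign the anchor separately. Digest all three proteins with trypsin and/or chymotrypsin, skipping reduction and alkylation so that thioesters survive. Use tandem mass spectrometry to localize a 238.23 Da addition to a particular cysteine, remembering that a missing signal cannot exclude acylation. Keep the mapped residue, and test the resulting construct for the length and temperature of an imaging run.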